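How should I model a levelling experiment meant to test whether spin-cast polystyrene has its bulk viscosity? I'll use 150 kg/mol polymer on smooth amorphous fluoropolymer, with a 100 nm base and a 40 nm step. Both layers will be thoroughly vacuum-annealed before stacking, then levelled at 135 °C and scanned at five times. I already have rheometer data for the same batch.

Leftover solvent is what most readers will suspect, but your thorough vacuum anneal deals with it.

What matters more is that you'll infer one property from a rate that two things control. Omit either from the model, and the other gets credit for both, often with excellent residuals. Brain imagers face this when activity tracks both an option's value and the chooser's confidence. A regression containing only value can overstate its effect.

Your step broadens both by shear within the film and by slip over the coating. The textbook equation includes only shear, so it would return a viscosity about nine times too low, and you might blame spin-casting for the disagreement with your rheometer.

Slow levelling does give far less slip than dewetting, but what remains still dominates a film this thin. For your materials, the slip length b flattens out at 300–350 nm beyond roughly 100 kg/mol. Think of monomer size times monomers between entanglements for its scale, and reserve tens of nanometres for short chains. The speed-up is about 1 + 3b/h₀, and your mean thickness h₀ is only 120 nm.

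Put an identical film on bare silicon in the same oven. Fit it with b = 0 for surface tension over viscosity, and compare that viscosity with your rheometer's. Then lock the ratio and measured thicknesses, and fit b alone on the fluoropolymer, where it should come out near 320 nm.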